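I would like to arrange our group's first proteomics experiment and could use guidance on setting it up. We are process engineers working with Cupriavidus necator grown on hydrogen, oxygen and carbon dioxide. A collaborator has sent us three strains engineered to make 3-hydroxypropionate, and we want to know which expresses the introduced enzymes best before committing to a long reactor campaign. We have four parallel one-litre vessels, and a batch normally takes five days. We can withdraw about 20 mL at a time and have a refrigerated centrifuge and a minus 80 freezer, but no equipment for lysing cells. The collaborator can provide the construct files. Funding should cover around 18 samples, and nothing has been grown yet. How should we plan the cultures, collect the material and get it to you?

I would run three batches, each containing all three strains, and sample every culture twice. That gives 18 samples with three biological replicates in about three to four weeks. Use fresh precultures and rotate strains between vessels, keeping the fourth as a spare.

Sample once in early exponential growth, after induction if applicable, and once as each strain enters stationary phase, located from a pilot growth curve. Strains that start alike may diverge by then, and plasmid expression can fade despite antibiotic selection. Rank on the later sample, and compare it with the early one to see whether yours fade. If funding shrinks, drop the early one. Match pH, antibiotics and gas supply across strains, and keep gas available throughout.

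At each point, withdraw 10 to 20 mL onto ice, record the OD and split it into two tubes, one as a backup. A pellet equivalent to 5 mL at OD 1 is ample. Spin at about 5,000 g for 10 minutes at 4 °C, wash once with cold PBS, remove all liquid and freeze at minus 80. Save the supernatant for 3-hydroxypropionate measurement, since the highest expresser may not be the best producer. If the rankings disagree, let final titres decide.

You do not need to lyse anything, as extraction is part of the proteomics preparation. Ship the pellets together overnight on dry ice early in the week, after confirming the date and paperwork for engineered organisms. Send the construct files, parent strain name and sample sheet beforehand so the introduced enzymes are in the search database. Label-free DIA analysis will compare each enzyme across strains and show host stress too.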